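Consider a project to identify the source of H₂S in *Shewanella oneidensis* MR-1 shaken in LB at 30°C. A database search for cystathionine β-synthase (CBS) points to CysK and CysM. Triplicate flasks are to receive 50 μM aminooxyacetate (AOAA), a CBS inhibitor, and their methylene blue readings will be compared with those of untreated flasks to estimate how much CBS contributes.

Both database hits are cysteine synthases, which normally take sulfide up. In these cultures AOAA raises H₂S, most likely by inhibiting consumption by CysK, so subtraction would give CBS a meaningless negative contribution. Keep the assay below saturation, express readings per unit of cell density, and confirm that the increase repeats. Then compare the wild type with a *cysK* deletion and its complement. Deletion raises H₂S and complementation reverses the rise, showing that the gene limits net release. Report that role, and make no CBS assignment from the inhibitor.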